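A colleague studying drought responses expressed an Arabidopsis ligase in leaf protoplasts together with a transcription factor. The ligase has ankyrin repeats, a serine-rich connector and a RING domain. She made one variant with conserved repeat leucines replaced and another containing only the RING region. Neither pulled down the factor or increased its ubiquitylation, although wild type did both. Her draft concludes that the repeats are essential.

Neither variant establishes that conclusion. Mutated repeats may misfold and hinder the remaining protein, and the RING fragment has lost the connector too. Both could fail even with dispensable repeats.

She should excise all the repeats at the edges of their predicted fold, leave the serine-rich connector intact, and remeasure binding and ubiquitylation against wild type and background controls. Activity at similar protein levels would show that the repeats are unnecessary in these protoplasts, overriding both earlier variants. Another failure would call for different endpoints and a folding check.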